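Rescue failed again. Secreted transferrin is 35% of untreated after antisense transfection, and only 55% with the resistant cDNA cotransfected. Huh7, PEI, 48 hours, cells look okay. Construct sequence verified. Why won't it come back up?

My best bet is that the plasmid reaches far fewer cells than the oligo does. You recovered 20 of the 65 points lost, about what you might expect if PEI delivered it to a third of your Huh7. The other likely cause is that oligo/PEI complexes depress secretion nonspecifically, which cDNA cannot fix and healthy morphology doesn't exclude. Less likely, the construct expresses poorly or is still being silenced.

Run one plate with antisense and a chemistry-matched control oligo, each with empty vector or rescue plasmid, plus untreated wells. Keep total nucleic acid and PEI constant, and include 10% GFP plasmid. Wash and change the medium at 24 hours, so early secretion doesn't blur the result. At 48 hours, measure transferrin, albumin and endogenous transferrin RNA, using UTR primers that miss the construct.

If few cells are green, deliver the plasmid a day earlier with a lipid reagent. If the control oligo lowers transferrin, or albumin falls too, titrate oligo and PEI down and use that control as your baseline. Your 55% could already be nearly full rescue. If delivery is good but the cDNA adds little even with control oligo, check the promoter and signal peptide. If it works only with control oligo, recheck its resistance.

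The fallback is a stable pool expressing the resistant cDNA.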